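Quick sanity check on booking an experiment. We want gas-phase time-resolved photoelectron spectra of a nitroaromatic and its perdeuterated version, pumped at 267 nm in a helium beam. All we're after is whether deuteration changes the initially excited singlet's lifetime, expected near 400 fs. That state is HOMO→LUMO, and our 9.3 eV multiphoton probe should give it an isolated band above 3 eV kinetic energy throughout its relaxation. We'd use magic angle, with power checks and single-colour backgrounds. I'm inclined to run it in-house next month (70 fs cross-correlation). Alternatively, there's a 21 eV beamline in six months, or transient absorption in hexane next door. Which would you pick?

Say the deuterated compound's band decays more slowly. The main alternative to a longer lifetime would be that the molecule moves to geometries your probe can no longer ionize, so that you are timing nuclear motion out of the detection window, which deuteration could also slow. But you expect the band to stay above 3 eV throughout relaxation, which is a generous margin, and removing the LUMO electron from a HOMO→LUMO state leads directly to the cation ground state. The band is also isolated, so a growing triplet or fragment signal should not be mixed into its decay.

Intermediate resonances in a multiphoton probe could weight some geometries more than others. However, the two isotopologues share the same electronic structure, so that weighting should be largely common to both, and you only want the comparison. Magic angle removes rotational dephasing, which would otherwise differ with their moments of inertia. Your power checks and single-colour backgrounds deal with multiphoton pumping and signal from either beam alone.

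Say instead that the two decays look identical. A 70 fs cross-correlation is nearly six times shorter than the expected lifetime, so it would not wash out an appreciable change. A very small effect could hide in the noise, but that would be true on any of these instruments, and your fit uncertainties would put a useful bound on it. A shared loss of detection masking different lifetimes runs into the same energy margin as before.

The 21 eV beamline would earn its wait if you needed to follow low-lying triplets, the hot ground state or products, none of which your question requires. Transient absorption in hexane would introduce overlapping bands and a solvent that can shift singlet and triplet energies, to which nitroaromatic lifetimes can be very sensitive, so it would not settle the gas-phase question.

Book the in-house experiment for next month and run it as you have described.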